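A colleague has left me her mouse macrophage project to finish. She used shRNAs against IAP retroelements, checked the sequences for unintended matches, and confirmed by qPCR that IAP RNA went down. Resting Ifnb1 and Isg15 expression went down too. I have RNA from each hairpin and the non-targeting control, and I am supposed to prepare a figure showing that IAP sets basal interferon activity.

I should measure about five other expressed retroviral families before crediting IAP, including distant ones without hairpin matches. Losing IAP might weaken interferon or NF-κB signaling and quiet their promoters, which her search could never reveal. The evidence is thin and from human cells, so I need to look myself.

I will use primers that exclude IAP, include no-reverse-transcriptase controls, and calculate 2^(−ΔΔCt) for each hairpin. Only confidence intervals excluding a meaningful drop will count as unchanged. If others fall, my legend will attribute the phenotype to several families declining after IAP targeting.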